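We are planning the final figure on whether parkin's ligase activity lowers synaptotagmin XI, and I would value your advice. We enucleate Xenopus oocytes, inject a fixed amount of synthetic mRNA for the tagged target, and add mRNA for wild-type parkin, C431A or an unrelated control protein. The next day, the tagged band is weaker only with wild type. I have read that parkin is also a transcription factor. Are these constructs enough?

Your target is translated from injected mRNA in oocytes that have no nucleus. Parkin has no target promoter to repress, so your three constructs are enough.

The concern you have read about applies when a cell transcribes the target gene. There, changing the catalytic cysteine can remove repression together with ubiquitination, and restored synthesis gets mistaken for blocked degradation. Adding a nuclear export signal to intact parkin helps in that case, but it would separate nothing in yours.

Go ahead with the mutant comparison. Keep total injected RNA constant, confirm that wild type and C431A accumulate similarly, and load equal numbers of oocyte equivalents. Normalize the tagged band to total protein, express it relative to the unrelated control, and repeat with oocytes from different females. A consistent decrease with wild type alone supports a requirement for ligase activity.

To show faster turnover explicitly, add the usual cycloheximide chase. If you also want to call synaptotagmin XI a direct substrate in this system, support that with binding and ubiquitination assays.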